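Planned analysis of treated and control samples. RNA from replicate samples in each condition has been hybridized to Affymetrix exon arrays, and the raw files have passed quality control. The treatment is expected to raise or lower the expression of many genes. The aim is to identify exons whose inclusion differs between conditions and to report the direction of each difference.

A common choice is PLIER for exons and IterPLIER for genes, but IterPLIER reports larger swings for the same expression change. Exons consequently seem skipped wherever genes go up and included wherever they go down.

Instead, RMA will supply both sets of log2 values. Each sample's gene value will be subtracted from its exon value, and the result compared between conditions to give the splicing index. That index will be plotted against log2 gene fold change. Calls will be reported only if the correlation is close to zero, and a clear negative slope will prompt a review of the summarization.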